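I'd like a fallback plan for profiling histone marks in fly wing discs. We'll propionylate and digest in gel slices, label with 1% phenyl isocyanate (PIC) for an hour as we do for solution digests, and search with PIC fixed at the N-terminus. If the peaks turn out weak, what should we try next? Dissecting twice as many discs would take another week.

Consider first that you've kept a reaction unchanged while changing how its input is made. That can lower the yield, and a low yield looks like a shortage of sample when only product is counted. Your gel extracts may contain something that consumes PIC, though the cause is unproven. The fixed search would conceal the unlabeled peptides, sending you back to dissect material you already had.

Search again with PIC variable (+119.0371 Da), and expect unlabeled forms, because the solution recipe falls short on gel-extracted peptides. I wouldn't bank on just incubating longer. In the hood, make fresh 5% (v/v) PIC in acetonitrile, add 3 µl to 10 µl of peptides at pH 8.5, and allow 90 minutes at 37 °C. Better still, use those conditions from the first batch.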